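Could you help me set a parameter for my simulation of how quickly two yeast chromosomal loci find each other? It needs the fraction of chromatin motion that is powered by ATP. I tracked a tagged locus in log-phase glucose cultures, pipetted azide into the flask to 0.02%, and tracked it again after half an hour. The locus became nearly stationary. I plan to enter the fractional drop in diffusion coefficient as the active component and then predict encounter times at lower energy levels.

Hold off on that parameter, because its value depends on how you delivered the azide. Giving the same dose after a sugar-free wash can roughly halve the slowing. Stronger cytosolic acidification after direct addition may explain this, although the evidence is correlative and covers few particles.

1. Split a culture. Dose one portion as before. Wash another five times in sugar-free medium, with one- to two-minute spins, and resuspend it in 2% glucose with 0.02% azide.
2. Include untreated, starved and washed-then-refed cells at the same medium pH.
3. At 30 minutes, measure ATP by luciferase, cytosolic pH by calibrated pHluorin, and cell volume.
4. Film every 0.5 seconds for a minute. Fit K as the ensemble mean square displacement slope over ten lags, and calculate 1 − K(treated)/K(untreated).
5. Match the measured pH with potassium sorbate and, separately, any shrinkage with 0.4–0.8 M NaCl.

If either control reproduces the slowing while preserving ATP, your data do not establish an active fraction. Even the washed value includes acidification, so simulate a range that includes zero.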